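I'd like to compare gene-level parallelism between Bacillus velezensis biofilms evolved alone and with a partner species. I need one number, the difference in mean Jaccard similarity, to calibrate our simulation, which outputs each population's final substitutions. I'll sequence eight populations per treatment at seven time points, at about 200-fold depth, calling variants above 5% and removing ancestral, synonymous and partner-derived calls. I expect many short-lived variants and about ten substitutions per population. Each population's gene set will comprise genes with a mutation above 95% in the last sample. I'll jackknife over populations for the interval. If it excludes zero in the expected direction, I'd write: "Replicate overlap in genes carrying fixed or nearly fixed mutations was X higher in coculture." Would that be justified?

Let's see what the 95% cutoff does besides picking out substitutions. It discards all those short-lived variants, and it also drops lineages that coexist in a biofilm without fixing. That would matter for a claim about all adaptive mutations, but your simulation outputs final substitutions and your sentence says fixed or nearly fixed, so the restriction fits. At 200-fold depth, sampling error near the cutoff is about 1.5 percentage points. Borderline variants could go either way, but truly fixed ones should pass comfortably.

Jaccard similarity also responds to set size, so a treatment with more substitutions could score differently without selection favouring different genes. But you're reporting overlap without assigning a cause, and the same statistic from the simulation will have the same dependence. With about ten substitutions each, empty sets are unlikely.

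The 28 pairs per treatment share populations, so they aren't independent. Jackknifing whole populations handles that, although the interval will be approximate with eight. Removing ancestral calls stops shared starting variants from masquerading as parallelism.

Then there's the partner, which contributes DNA as well as selection. Your filter removes its false variants, but any of its reads that align and carry the reference base would also dilute a real mutation. A little over 5% of the reads at a site could push a fixed mutation below the cutoff, in coculture only. That needs closely similar sequence, so it should be negligible for a distant partner, but it could matter for another Bacillus. Removing calls alone wouldn't undo it, though separating the reads would, with no extra sequencing.

So I'd go ahead with this design, making sure partner reads are excluded before frequencies are calculated, by mapping against both genomes. If the interval excludes zero in the expected direction, your sentence is justified.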